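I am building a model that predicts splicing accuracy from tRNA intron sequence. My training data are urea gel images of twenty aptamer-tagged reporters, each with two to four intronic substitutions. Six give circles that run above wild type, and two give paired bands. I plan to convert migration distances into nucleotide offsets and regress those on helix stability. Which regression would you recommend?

Establish the offsets by sequencing before choosing a regression. Circles with unchanged junctions can run slowly or split into two bands, plausibly through folding or modification, so your model could learn splicing errors that never happened.

Perform RT-PCR with divergent primers on wild type and every training construct, sampling paired bands separately. Align the junction reads to each precursor and count the bases gained or lost at each boundary. An unchanged junction gets an offset of zero wherever its band runs. If all offsets are zero, you have no detected variation in accuracy to model.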